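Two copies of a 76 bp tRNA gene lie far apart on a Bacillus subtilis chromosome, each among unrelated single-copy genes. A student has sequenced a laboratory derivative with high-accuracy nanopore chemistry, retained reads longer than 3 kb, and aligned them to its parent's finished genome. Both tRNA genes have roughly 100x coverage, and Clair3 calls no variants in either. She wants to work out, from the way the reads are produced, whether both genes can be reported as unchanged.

A variant call depends first on where reads are placed and then on which bases they carry.

Placement can fail in a long, variant-dense repeat. A read lying mostly within it may score better against the wrong copy, creating a mixture that conceals a real SNP. Here the duplicated sequence is only 76 bp long, and the argument runs as follows.

1. A read of length L overlapping a repeat of length R contains at least L − R bases outside it. With L above 3,000 and R equal to 76, every relevant read carries more than 2,900 bases of surrounding sequence.
2. Those surroundings are unrelated at the two loci. The correct placement aligns thousands of bases, whereas the alternative aligns about 76. No change within the tRNA gene could reverse that ranking, so each pileup consists of reads from its own locus.
3. Let e be the chance of misreading a base. At depth D, a true substitution in a pure clone should appear in about D(1 − e) reads. At an unchanged position, only about De reads should disagree with the reference.
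4. Taking e as roughly 0.01 for illustration and D as 100 gives about 99 supporting reads for a substitution, against about one stray read for an unchanged base. Errors vary with sequence context, but these outcomes are far apart, and Clair3 distinguishes them very reliably.
5. It follows that a real substitution would almost certainly have produced a call. The absence of one is therefore good evidence of an unchanged sequence.

The student should make the ordinary checks that the calling model matches her basecaller, that coverage extends across both genes, and that no records there were filtered out. She can then report both genes as identical to the parent's, using the analysis she already has.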